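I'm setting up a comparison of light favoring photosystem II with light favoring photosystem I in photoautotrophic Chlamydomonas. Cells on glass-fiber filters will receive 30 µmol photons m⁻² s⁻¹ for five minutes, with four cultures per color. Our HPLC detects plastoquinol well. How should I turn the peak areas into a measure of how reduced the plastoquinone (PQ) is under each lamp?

You will need reference states, and the standard reduced one lasts a tenth as long as your treatments. Whenever an endpoint is set quickly, it describes only what could be reached in that time. It works as a limit only if the rest of the material stays out of play.

In your cells, the rest is stored PQ, and over minutes it probably trades places with plastoquinol in the thylakoids. A brief saturating exposure reduces roughly half of all PQ, yet even dim photosystem II light can reach roughly two-thirds. Calling that sample "fully reduced" and entering 100% would shrink the very difference between lamps that you want to measure.

Make your primary result F, the reduced fraction of total PQ. To get it, divide the plastoquinol peak of an untreated aliquot by that of a matching aliquot given 5 mM NaBH₄.

Alongside it, report F_ox from ten minutes of far-red light and F_red from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Check the latter with 5 µM DBMIB, remembering that agreement sets no upper limit for longer exposures. You can then add 100 × (F − F_ox)/(F_red − F_ox), labeled as an index that may exceed 100%.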